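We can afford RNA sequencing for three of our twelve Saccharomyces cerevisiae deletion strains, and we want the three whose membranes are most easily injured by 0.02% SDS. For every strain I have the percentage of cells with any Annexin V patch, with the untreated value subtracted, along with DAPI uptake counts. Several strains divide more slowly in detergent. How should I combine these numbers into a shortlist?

A quick ranking could select strains for their proportion of mothers, since bud scars bind Annexin V without injury. Subtraction fails if SDS changes that proportion.

Restain fresh samples, adding Calcofluor white. Disregard patches at ring-shaped scars, but count those at solid chitin spots, where wounds lie. Rank strains by the increase over mock in cells bearing non-scar patches. Scar staining is not widely documented, so inspect each mock.

Leave the existing DAPI counts out, as fast resealing apparently hides most wounds. Confirm your candidates by checking that SDS plus 20 mM EGTA admits far more dye than either alone.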